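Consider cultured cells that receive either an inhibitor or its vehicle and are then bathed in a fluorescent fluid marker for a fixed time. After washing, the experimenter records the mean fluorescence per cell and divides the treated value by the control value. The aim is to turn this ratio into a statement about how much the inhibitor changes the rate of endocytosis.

Limit labeling to about one minute, for the following reason. Marker enters at rate J and leaves with rate constant k, so dF/dt = J − kF and F = (J/k)(1 − exp(−kt)). Only for t < 0.2/k does F approximate Jt within 10%. Later it approaches J/k, which hides equal proportional reductions in both rates.

Exit can remove roughly 40% in five minutes, and Latrunculin A can inhibit both processes. Before interpreting equal signals, therefore, preload untreated cells, wash, chase with inhibitor or vehicle, and estimate each k from the initial fractional loss per minute.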